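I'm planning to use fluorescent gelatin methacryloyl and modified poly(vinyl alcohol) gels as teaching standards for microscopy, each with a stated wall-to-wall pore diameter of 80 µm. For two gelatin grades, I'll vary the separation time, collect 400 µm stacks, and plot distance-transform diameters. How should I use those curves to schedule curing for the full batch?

Pores outgrowing the image would be most people's worry, but your stacks are five times as deep as your target. The weaker link is that your curves depend on boundaries whose identity nobody checks. Shape-based measurements readily absorb things that merely resemble their target. Biofilm software does this when it credits matrix-free bacteria with the clumps that they form during viral lysis.

In your gels, coarsening can leave fluorescent droplets within the pores, and the transform stops at them as it would at a wall. One grade's curve could sag while its pores keep widening. You would then cure it too late and make oversized standards.

Trapped matrix lowers these diameters even with flawless segmentation, so deal with it before choosing times. Examine both grades, particularly the late samples. Label connected matrix in 3D, review pieces touching the stack edge by eye, and turn confirmed islands into pore space in a working copy. Compare with manual diameters that ignore droplets, in both affected and clear stacks. Read each grade's curing time from its validated curve.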